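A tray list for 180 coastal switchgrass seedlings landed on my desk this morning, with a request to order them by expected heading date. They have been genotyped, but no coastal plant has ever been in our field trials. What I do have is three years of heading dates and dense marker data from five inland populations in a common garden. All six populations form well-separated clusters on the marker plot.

Most people would first put population labels or a few principal components into genomic BLUP as fixed effects, then run random cross-validation. That test would tell me little, because it always leaves members of the tested population in training, and my coastal seedlings have none there.

For them, a population factor will probably lower accuracy, perhaps because it throws away inland contrasts that reveal allele effects. Component slopes escape shrinkage, so an axis that barely varies inland could scramble the coastal order.

I will therefore adjust dates for year and block, leave population differences intact, and fit y = μ + u + e. Only μ is fixed, and Var(u) = Gσ², with genomic relationships G covering all six populations. Predicted u gives my order.

The evidence is not unanimous, so I must test this here. I will hide each inland population completely, score each specification's correlation within it, and compare average and worst losses. Extra terms must win consistently. I will also flag the list as doubtful if few coastal-inland links survive removing the leading components from G.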